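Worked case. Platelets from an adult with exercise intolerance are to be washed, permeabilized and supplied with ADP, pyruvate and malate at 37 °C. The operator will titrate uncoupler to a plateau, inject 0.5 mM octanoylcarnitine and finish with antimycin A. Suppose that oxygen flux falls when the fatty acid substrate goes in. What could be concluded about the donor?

The design judges a pathway by adding its input to a system already running hard on other inputs. Any such step reports a net change: whatever the newcomer contributes, less whatever it takes from the activity under way. A fall therefore need not say anything about how well the newcomer is used.

Here the existing activity is uncoupled, NADH-linked respiration, which 0.5 mM octanoylcarnitine can lower in platelets. The evidence is limited and the mechanism unknown, but the fall alone cannot establish defective fatty acid oxidation. Taking the lowered plateau as electron transfer capacity would wrongly suggest a second defect.

The two quantities need separate chambers. Measure capacity without octanoylcarnitine, titrating uncoupler on pyruvate, malate, glutamate and succinate. Keep the other chamber coupled, record flux with ADP and 0.1 mM malate, and add octanoylcarnitine followed by cytochrome c. The rise above the low-malate flux measures this donor's fatty acid oxidation.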